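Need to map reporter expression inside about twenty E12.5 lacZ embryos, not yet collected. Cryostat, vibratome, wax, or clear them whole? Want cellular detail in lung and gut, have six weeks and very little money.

I'd use the cryostat and stain the sections. That gives cellular detail, avoids uneven penetration at E12.5, and costs little if you can borrow machine time.

1. Dissect in cold PBS, keeping yolk sacs for genotyping. Open the body wall and fix for 45 to 60 minutes on ice in 2% paraformaldehyde with 0.2% glutaraldehyde. Overfixing kills the enzyme.
2. Wash, then sink in 15% and 30% sucrose with 2 mM magnesium chloride at 4°C. Freeze in OCT and store at minus 80°C. Aligning two or three embryos per block saves days of cutting.
3. Cut 12 to 14 µm transverse sections onto charged slides in three or four alternating series. Stain one and freeze the others for repeats or antibodies.
4. Air dry, refix for five minutes in cold 0.2% glutaraldehyde, and wash. Stain overnight at 37°C in the dark with 1 mg/ml X-gal, 5 mM each of potassium ferricyanide and ferrocyanide, 2 mM magnesium chloride and 0.02% NP-40. About 300 µl per slide in a humid box is enough.
5. Include wild-type littermates and keep the pH near 7.5, since gut can have endogenous activity.
6. Postfix, counterstain lightly with nuclear fast red, and mount, keeping any alcohol and clearing steps brief and xylene-free.

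Set up matings now, since the first embryos are two weeks away. Pilot one positive and one negative in week three, cut the rest in weeks four and five, and leave week six for imaging. Stain a few dissected lungs and guts whole as well, because branching patterns and gradients are hard to reconstruct from sections.

If the cryostat falls through, stain dissected organs and embed them in wax. Morphology is better, but solvents can remove weak signal, so ask for processing without xylene, which can dissolve the blue product. The vibratome suits thick overviews, although gut loops tend to fall out of the agarose. Clearing whole embryos in glycerol is cheap and shows the overall pattern, but won't give you cellular detail.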